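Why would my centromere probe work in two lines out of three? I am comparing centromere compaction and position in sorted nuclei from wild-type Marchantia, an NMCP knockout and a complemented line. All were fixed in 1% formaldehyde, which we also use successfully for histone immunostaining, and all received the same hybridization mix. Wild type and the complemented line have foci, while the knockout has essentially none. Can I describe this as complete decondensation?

An empty nucleus cannot tell you how compact its centromeres are. In an NMCP knockout, ordinary formaldehyde fixation can hide even a plentiful repeat that remains visible in controls. Complementation could reverse that sensitivity too, and successful immunostaining does not show that DNA is available for hybridization.

Redo the FISH with all three lines at 0.1% formaldehyde, or 62.5 µL of 16% stock made up to 10 mL. This dose is not established for centromeres, so process matching batches at 0.3% and 1% without changing duration or temperature. For each batch, divide the number of intact nuclei with signal by all intact nuclei examined. Settle on a shared dose where those fractions are high and alike, the controls look as usual, and nuclei keep their dimensions through hybridization.

Should the knockout remain dark, try spreads fixed in 3:1 ethanol and acetic acid. Signal there means the target is present and implicates your preparation.

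Only then assess decondensation and position, including dim, extended signals and stating detection rates. Your immunostaining can stay at 1%.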